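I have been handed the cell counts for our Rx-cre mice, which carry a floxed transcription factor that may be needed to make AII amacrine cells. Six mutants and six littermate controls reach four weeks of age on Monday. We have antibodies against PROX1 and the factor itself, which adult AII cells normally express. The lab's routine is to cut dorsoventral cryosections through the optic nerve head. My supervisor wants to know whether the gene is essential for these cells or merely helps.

Each count will come from a mixture of cells, some descended from progenitors that recombined and some from progenitors that did not. Rx-cre can delete completely in nasal retina while leaving patches intact elsewhere, so our routine plane would miss the best tissue. For a cell-autonomous effect, observed fractional loss is roughly true loss times the fraction recombined. An essential gene could therefore look merely helpful.

The decisions that matter most come before I cut anything.

1. I will mark orientation before enucleation and record left or right, because I need both to find the nasal side.

2. I will stain oriented wholemounts for the factor, adding a Cre reporter if available. The nasal bias is a qualitative observation from one colony, so my own map takes priority. I must draw regions from deletion, regardless of where cells look scarce.

3. I will section one eye nasotemporally and keep sections at or near the optic nerve head. Fully deleted nasal retina will be the primary comparison, against nasal control fields at equal eccentricity. Temporal counts get their own column.

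4. I will wholemount the other eye and count one central and one peripheral field per quadrant, each about 0.045 mm². Mean density times retinal area gives the total. That includes mosaic tissue, so I will keep the quadrant values. Sparse dopaminergic cells need counting across the entire retina.

5. I will score AII cells as bright PROX1-positive nuclei bordering the inner plexiform layer and confirm any loss with an independent marker. A general amacrine stain could hide their disappearance.

6. I will co-stain the remaining AII cells for the factor. Positive cells escaped deletion, while negative ones would show that the type can persist without it.

If other types decline indirectly, their loss need not follow my map, so I will assess them in all four quadrants.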